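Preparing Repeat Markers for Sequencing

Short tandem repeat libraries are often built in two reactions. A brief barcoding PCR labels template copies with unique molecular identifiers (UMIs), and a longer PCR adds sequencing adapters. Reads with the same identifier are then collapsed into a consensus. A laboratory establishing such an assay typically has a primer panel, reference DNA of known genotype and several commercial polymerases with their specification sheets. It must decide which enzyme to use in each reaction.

Specifications cannot settle this choice. Fidelity ratings concern base substitutions, whereas stutter, the loss or gain of repeat units, results from strand slippage. A processivity-enhancing DNA-binding domain is no reliable guide either. Phusion Hot Start II and SuperFi II both have one, and both proofread, yet barcoding with the latter can roughly double stutter.

Cycle number is also misleading. The barcoding enzyme can affect stutter more than the adapter enzyme, even before reads are collapsed. Consensus reduces stutter about threefold, but it cannot outvote an early error that fills a family, and the proportional difference between enzymes remains. Selection therefore starts with barcoding.

1. Prepare a 10 µL baseline reaction containing 1 ng DNA, 0.1 U Phusion Hot Start II, its buffer, 0.2 mM dNTPs, 2.5 mM MgCl₂, 0.5 M L-carnitine and each primer at 40–100 nM. Run four cycles with six-minute annealing at about 59 °C.
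2. Process identical single-source DNAs with each candidate, using a common adapter enzyme. Optimize the adapter enzyme later, expecting smaller gains.
3. Determine what proportion of reads map to the STRs at actual barcoding concentrations, since some polymerases perform poorly when enzyme and primers are scarce.
4. Calculate, for each locus, n−1 proportion = reads one repeat shorter than the true allele ÷ all assigned reads. Treat n+1 and other errors separately in the same way. Repeat with consensus sequences from families of three or more reads.
5. Examine incorrect families. Complete absence of the true sequence suggests an error made during barcoding.
6. Reestablish stutter thresholds following any change of enzyme or lot.

The preference for Phusion rests on limited experience with tetranucleotide repeats and does not extend to non-repetitive targets. Repeat length, cycling and possibly reagent lot can change its advantage, which is why each laboratory should make the comparison on its own panel.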